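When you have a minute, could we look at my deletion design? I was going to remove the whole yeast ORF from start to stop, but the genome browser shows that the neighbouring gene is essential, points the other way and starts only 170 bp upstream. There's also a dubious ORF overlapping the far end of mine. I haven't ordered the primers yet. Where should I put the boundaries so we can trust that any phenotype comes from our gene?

I'd make an internal deletion, keeping roughly the first 300 bp of your ORF and stopping short of the dubious one. With only 170 bp between the genes, the essential neighbour's promoter may extend into your coding sequence, and this preserves nearly 500 bp upstream of it. That margin is a rule of thumb, so check the transcription start and nucleosome tracks in SGD.

Put an in-frame stop at the left boundary, and make sure you remove the catalytic or conserved domain. Dubious ORFs rarely encode anything, so cut into that one if necessary, provided you spare the next real gene's promoter or terminator.

I'd go markerless, using Cas9 and a donor with 45 to 60 bp of homology on each side, because a cassette's strong promoter can disturb neighbours. A loxP-flanked marker that you then excise is a good alternative. If your gene is too short for these margins, introduce an early stop and frameshift instead, destroying the guide site and checking for downstream ATGs that could restart translation.

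The deciding control is complementation. Put your gene, with its own promoter, on a CEN plasmid and compare it with empty vector in two independent clones. If you cut the dubious ORF, disable it in the rescue copy with a change that is silent in your gene. If rescue fails, check the neighbour by RT-qPCR.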